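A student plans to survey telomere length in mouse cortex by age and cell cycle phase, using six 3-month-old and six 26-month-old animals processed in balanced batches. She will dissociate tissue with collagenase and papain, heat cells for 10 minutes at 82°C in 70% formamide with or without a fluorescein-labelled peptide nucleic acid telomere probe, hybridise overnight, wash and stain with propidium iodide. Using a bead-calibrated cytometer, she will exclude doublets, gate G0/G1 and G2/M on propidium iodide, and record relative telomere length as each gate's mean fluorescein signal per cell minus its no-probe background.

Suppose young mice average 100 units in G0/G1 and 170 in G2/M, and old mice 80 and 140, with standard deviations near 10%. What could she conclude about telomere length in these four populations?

Let's start with what the probe counts, which is all the telomeric repeats in a cell. A G2/M cell has replicated its DNA, so we expect twice the signal at unchanged telomere length. Neither beads nor background subtraction corrects that. Dividing by relative DNA content gives us 100 and 85 for young mice, and 80 and 70 for old mice. The apparent lengthening disappears.

Can we trust the remaining 12 to 15% deficit in G2/M? Propidium iodide also stains RNA, no RNase is listed, and hot formamide alters staining by denaturing DNA. Adult cortex has very few dividing cells, so misassigned diploid cells, residual aggregates or non-cycling tetraploid cells could make up much of that gate. Roughly 25 to 30% diploid contamination would explain the whole deficit, which is plausible in so rare a population.

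For the age comparison, lipofuscin adds fluorescence in old cortex, but the matched no-probe samples should largely remove it. Digestion and heating also select which cells survive, so our result describes the recovered cells, whose mixture may change with age.

We can conclude that telomere signal per genome is about 20% lower in old G0/G1 cells, consistent with shorter telomeres and well resolved at this scatter. The nominal G2/M gate shows a similar drop of about 18%. We cannot conclude that G2/M telomeres are longer, or that the corrected values prove them shorter. She should normalise to DNA content, include RNase, and verify that gate by imaging and a proliferation marker before comparing phases.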